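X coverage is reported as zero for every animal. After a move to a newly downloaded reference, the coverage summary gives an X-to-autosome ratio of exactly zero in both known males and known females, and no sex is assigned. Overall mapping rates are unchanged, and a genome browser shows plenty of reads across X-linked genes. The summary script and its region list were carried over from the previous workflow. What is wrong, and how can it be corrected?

Almost certainly, the X chromosome has a different name in the new reference, and your old region list no longer matches it. It might be X in Ensembl, chrX in UCSC or an accession beginning NC_ in RefSeq. The reads map normally, but the script asks for a sequence that does not exist and turns the empty result into zero. Browsers often resolve these aliases automatically, which is why the reads still appear there.

To confirm, run samtools idxstats on one BAM and compare the names in the first column with your region list and any names hard-coded in the script. The assembly report will tell you which accession is X. Then run samtools coverage -r with that exact name. Sensible depth there places the fault in the summary step, and you do not need to remap.

If the assembly version is the same and only the naming differs, correct the names in the list and script, including Y. If the version changed, rebuild the list, because old coordinates can give plausible but wrong results after a simple rename. Make windows from the new FASTA index with bedtools makewindows, using 100 kb as a starting size, and exclude gaps, repeats and the pseudoautosomal region.

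If the names already match, check that the X intervals fall within the new chromosome length and that the file is tab-delimited without Windows line endings. Then run the script's depth command by hand on one interval where you can see reads, with error messages visible. If depth disappears only when a mapping quality filter is applied, look for a duplicate copy of X in the FASTA. That would require removing the duplicate and remapping.

Before rerunning everything, test a few animals of known sex, expecting ratios near 0.5 in males and 1.0 in females. It is also worth making the script stop with an error whenever a requested sequence is missing from the BAM header.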